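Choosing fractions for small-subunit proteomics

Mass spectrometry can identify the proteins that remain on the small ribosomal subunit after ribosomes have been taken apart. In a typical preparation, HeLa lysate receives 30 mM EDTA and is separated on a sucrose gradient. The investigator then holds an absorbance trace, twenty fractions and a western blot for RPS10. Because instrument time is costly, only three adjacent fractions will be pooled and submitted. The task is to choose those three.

Choose the pool by its RNA content. Run RNA from an aliquot of every fraction, and combine the three richest in intact 18S rRNA with little 28S.

Pooling the brightest RPS10 lanes risks producing a catalogue of soluble cytoplasmic proteins. At this dose, EDTA appears to remove virtually all RPS10 from human small subunits, leaving it near the top of the tube. RPLP0 is partly shed too, so large-subunit pools should be defined by 28S rRNA. Retention has been little tested across buffers, so compare any protein marker with your own rRNA profile before relying on it.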